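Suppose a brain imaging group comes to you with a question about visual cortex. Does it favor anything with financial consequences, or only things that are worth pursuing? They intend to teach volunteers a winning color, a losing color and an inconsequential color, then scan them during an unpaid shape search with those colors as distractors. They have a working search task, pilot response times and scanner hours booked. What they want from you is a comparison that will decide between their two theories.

The comparison they need is decided before anyone enters the scanner. Write down, for each color, what a correct response pays on average, and subtract what a miss pays. If finding the losing color costs 15¢ and missing it costs 25¢, you get plus 10¢. That color is worth pursuing. Both theories now predict that it gains priority, and the scans cannot separate them on that basis.

To pull the predictions apart, let every miss or late response pay zero, and put the consequences on success. The winning color gives plus 10¢ on eighty percent of correct trials and minus 10¢ on the rest. The losing color does the reverse. The third gives nothing.

You may object that nobody would answer just to lose money. Yet when told simply that they can win or lose, people generally do. Stake them $10, counterbalance the colors, and try 600 trials with 800 ms to respond. In your pilot, watch each color's accuracy and timeouts from block to block.

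They will miss the losing color a little more, and unequal learning could pass for a cortical preference. So count successes as you go, and always present the color that is furthest behind, picking randomly among equals.

Next, establish the behavior. Include each color as a distractor, along with trials containing none. Use the inconsequential color as the reference for both response times and brain signals, because it too was once a target. Demonstrate capture by the winner, compare winner and loser directly, and calculate a Bayes factor for loser versus reference. Recruit generously, since even forty or fifty people is borderline.

Then ask volunteers to explain their earnings. Treat any mention of color as awareness, and see whether it changes the distractor effects. Purposely skipping a color requires spotting it, which predicts capture, especially in aware people. Absence of both patterns counts against skipping without disproving it.

Only now interpret the scans, remembering that absent slowing cannot demonstrate suppression and that the reinforcement account is still an inference.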